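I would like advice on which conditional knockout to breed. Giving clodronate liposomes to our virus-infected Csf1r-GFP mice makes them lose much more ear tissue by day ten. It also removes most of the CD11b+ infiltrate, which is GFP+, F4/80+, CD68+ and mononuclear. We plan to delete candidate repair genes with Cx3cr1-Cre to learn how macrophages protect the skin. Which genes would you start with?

The usual route is to credit macrophages with whatever clodronate abolishes, but neither your depletion nor your markers single them out. Infected skin can accumulate late Ly6G+ cells that look mononuclear and express Csf1r-GFP, F4/80 and CD68. They lack CX3CR1 reporter expression and are probably not monocyte-derived, so your cross could miss them. Clodronate can remove around three quarters of local CD11b+ cells, including this population.

Identify the protective cells before choosing genes.

1. Most importantly, repeat the staining with Ly6C and the Ly6G-specific clone 1A8. Gr-1 recognizes both antigens and will not do.
2. Count Ly6C+Ly6G− and Ly6C+Ly6G+ cells among CD11b+ singlets on days three, seven and ten, after clodronate or control liposomes.
3. Compare tissue loss with anti-Ly6G and isotype groups, verifying depletion in the ear.
4. Examine both subsets in separate CX3CR1 reporter mice.

If anti-Ly6G reproduces the damage, investigate those cells first. Evidence for their protective role comes from one viral model, so if they are scarce in yours, proceed with the macrophage candidates.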